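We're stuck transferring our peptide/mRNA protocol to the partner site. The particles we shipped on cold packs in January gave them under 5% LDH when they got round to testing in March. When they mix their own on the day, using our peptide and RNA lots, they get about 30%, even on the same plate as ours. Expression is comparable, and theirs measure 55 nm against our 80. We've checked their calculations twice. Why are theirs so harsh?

My best bet is that their toxicity is what fresh particles really do, and yours mellowed over two months. With an amphipathic peptide such as WRAP5, particles stored cold for weeks can become much gentler and still express well. The mechanism is unproven, but free peptide probably damages membranes, and in storage it may stick to the tube or join the particles, which would fit your 80 nm size. The comparison currently confounds site with age, so check whether your own same-day preparations have ever given under 5%.

The next candidate is mixing. Different addition order, speed, buffer salt or resting time can give smaller particles and leave more peptide free. Third, their peptide stock could be stronger despite correct arithmetic, for example if one site corrects for net peptide content and the other uses powder weight. Compare stocks by A280 if the peptide absorbs there, or by amino acid analysis.

The quickest test is to mix a fresh batch yourselves and run it on one plate with any retained January material, measuring size, expression and LDH across a few doses, with peptide alone as a control. If your fresh batch is harsh too, age is the explanation. If it is gentle, have both teams mix side by side from the same stocks and buffer, then swap one component at a time. To check for free peptide, spin samples through a 100 kDa filter and assay the filtrate, including peptide alone to check for membrane losses.

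If age is responsible, try halving the dose first, or lower the peptide/RNA ratio in steps, perhaps to 75% and 50% of the current value, checking RNA binding and expression. If you need the full dose, mix about a month ahead and store the particles at 4 °C. Resting for 30 minutes, four hours or overnight is easy to test, but the shortest useful wait is unknown. The benefit may vary with peptide, RNA and cells, so check aged batches for size, then for LDH and expression beside fresh ones. If mixing or stock strength is responsible, standardise that step and share assayed aliquots. Failing that, remove free peptide by ultrafiltration or shorten the exposure.

Whichever it is, write a fixed interval between mixing and dosing, and the storage temperature, into the protocol, and compare sites using batches of the same age.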